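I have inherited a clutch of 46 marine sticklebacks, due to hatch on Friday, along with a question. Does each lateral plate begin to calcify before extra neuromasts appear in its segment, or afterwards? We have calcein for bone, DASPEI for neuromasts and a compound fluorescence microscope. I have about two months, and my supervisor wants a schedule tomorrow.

My instinct is to give everyone both dyes weekly. Calcein allows that, but DASPEI is said to become unreliable on repetition. Since a plate's original neuromast normally fades from view anyway, I couldn't tell development from failed labelling. I might also date new neuromasts too late.

So I need two groups. Ten fish will live individually from a week old and get only calcein each week (0.2%, 10 minutes, two washes), with imaging under light anaesthesia. The other 36 give me nine weekly batches of four, starting at hatching. Each batch gets calcein, then 0.025% DASPEI for 15 minutes the next day, a rinse, photographs and retirement.

For every segment, I'll note any calcification and whether neuromasts are absent, on the midline only, or off it. I'll sort by plate count, because plating starts at different lengths. The neuromast sequence will be an inference across animals.

The concern comes from one lab's informal observation, and results elsewhere vary. Before attempting individual neuromast histories, I would run spare fish through the full restaining schedule alongside stage-matched siblings seeing DASPEI for the first time.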